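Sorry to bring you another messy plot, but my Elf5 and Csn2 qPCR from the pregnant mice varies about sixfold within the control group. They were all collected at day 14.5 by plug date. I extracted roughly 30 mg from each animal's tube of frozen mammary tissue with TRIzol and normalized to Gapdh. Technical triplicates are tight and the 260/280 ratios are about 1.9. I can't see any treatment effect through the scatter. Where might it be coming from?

My best bet is that your 30 mg pieces contain different proportions of epithelium, fat and lymph node. Elf5 and Csn2 are epithelial, while Gapdh comes from everything, and tight triplicates only vouch for the PCR.

- To test for uneven sampling, run Krt8 or Krt18, Adipoq and Ptprc on your existing cDNA. If normalizing to keratin shrinks the scatter, composition is the cause. Report both normalizations, since treatment could change epithelial content.
- Biological stage comes next. Csn2 rises steeply in midpregnancy, so half a day or a very small litter matters. Suspect this if Csn2 still scatters after keratin correction and tracks Wap, and check any embryo records.
- RNA quality or Gapdh itself may contribute. A ratio of 1.9 doesn't establish integrity, so run a gel or TapeStation and add Rplp0 and Hprt as references. When re-extracting, spin the homogenate at 12,000 g for 10 minutes at 4°C and discard the fat layer before adding chloroform.

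Start with the marker plate, then pulverize each animal's remaining tissue under liquid nitrogen and extract from the mixed powder. Next time, take the same fourth gland at the same time of day, remove its lymph node before freezing, and record embryo number and stage. Keep the opposite gland for histology, so Elf5 and casein staining can settle things if qPCR stays noisy.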